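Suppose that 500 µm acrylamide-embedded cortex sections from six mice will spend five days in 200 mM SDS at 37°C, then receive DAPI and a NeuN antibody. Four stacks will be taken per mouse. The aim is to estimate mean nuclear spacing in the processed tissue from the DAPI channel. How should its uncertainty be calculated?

Model answer: A prolonged treatment raises the possibility of passing an optimum, which would add bias that replication cannot reveal. Folded DNA nanostructures, for example, aggregate when kept warm too long, probably by sticking together. Here, antibody labeling can peak at one to two days and become shallower by three, probably through epitope damage. Laboratories differ, so anyone quantifying NeuN should check its depth profile across clearing times.

That loss matters only if the measurement uses an antibody. DAPI binds DNA directly, so fading NeuN cannot change this estimate. Proceed as planned, average the four stacks within each mouse, and divide the standard deviation of the six means by √6 to obtain the standard error.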